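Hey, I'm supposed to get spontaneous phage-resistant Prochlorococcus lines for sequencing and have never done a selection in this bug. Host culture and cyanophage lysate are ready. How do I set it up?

I'd select in liquid, then clone the survivors, since Prochlorococcus is much easier to grow that way than on plates.

1. Start 10 to 12 separate cultures from small inocula of a preferably clonal host, so mutations arise independently. Save ancestral DNA and freeze stocks in 7.5% DMSO.
2. Grow 10 to 20 mL each to about 5 × 10⁷ cells/mL. Add 0.2 µm filtered, titred lysate at roughly 1 to 3 infective phage per cell, keeping an uninfected control.
3. Follow chlorophyll fluorescence under normal growth conditions. Expect a crash within about a week, and keep cleared tubes for two months, because regrowth is slow. If none recover, use tenfold more cells.
4. Clone survivors in 0.28% low melting point agarose in Pro99, poured at 28 to 30°C with an Alteromonas helper. Allow four to eight weeks. Dilution to extinction with helper is the fallback.
5. Rechallenge each clone alongside the ancestor, which should lyse.
6. Sequence one resistant clone per starting culture, plus the ancestor, at about 50-fold coverage, allowing extra reads for helper DNA.

If your host already plates well, plating directly with phage saves a round. Either way, freeze resistant clones early, as they often grow slowly and acquire compensatory mutations.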